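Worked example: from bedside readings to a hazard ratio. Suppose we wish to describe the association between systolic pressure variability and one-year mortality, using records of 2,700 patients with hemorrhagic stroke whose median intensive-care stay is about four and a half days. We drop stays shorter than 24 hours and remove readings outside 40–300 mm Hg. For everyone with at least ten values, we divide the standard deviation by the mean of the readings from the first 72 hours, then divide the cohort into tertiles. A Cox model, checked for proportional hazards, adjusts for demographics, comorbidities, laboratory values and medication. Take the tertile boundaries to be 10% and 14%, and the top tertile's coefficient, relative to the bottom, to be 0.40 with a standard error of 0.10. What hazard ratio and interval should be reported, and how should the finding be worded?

I start by exponentiating the coefficient, which gives exp(0.40) = 1.49. The 95% limits on the log scale are 0.40 ± 0.196, or 0.204 and 0.596, which become 1.23 and 1.81.

Could the first 72 hours misrepresent variability over the whole stay? They cover two-thirds of a median stay, and later readings could differ. But that would matter only if I claimed to describe the whole stay. Early variability is a legitimate exposure, and extending the window would make it depend more on who survives or remains in intensive care.

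I also wonder whether severe hemorrhage causes both unstable pressure and death. It could explain a substantial share of this estimate, since the adjustments do not explicitly include hematoma volume or consciousness level. That limits a causal claim, but my aim is to describe an association.

I would therefore report: "Among patients with hemorrhagic stroke who stayed at least 24 hours and had at least ten valid readings, the highest tertile of systolic pressure variability in the first 72 hours (coefficient of variation above 14%) was associated with a 49% higher hazard of death over one year than the lowest tertile (below 10%), with an adjusted hazard ratio of 1.49 (95% CI 1.23–1.81)."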